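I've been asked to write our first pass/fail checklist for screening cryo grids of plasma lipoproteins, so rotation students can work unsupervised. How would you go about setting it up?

I'd build a one-page checklist around your own images, with a pass, borderline and fail example for each check and sample preparation. Order it from low to high magnification so bad grids fail quickly, and tune these starting thresholds against grids that gave usable data.

- On the atlas, pass grids with at least ten intact squares of usable ice.
- In three squares of differing thickness, require at least half the holes to have clean, unbroken ice.
- Image five holes per square at fixed settings, say 2 Å per pixel and 3 µm underfocus. Fail widespread crystalline ice, seen as dark patches or a sharp ring near 3.7 Å on a finer-pixel check.
- Require distinct, mostly separate target particles in at least 10 of those 15 images, perhaps 20 or more per field for purified LDL. Don't require vesicles, which can be rare.
- For spin-filtered plasma, pass on discernible VLDL (filled spheres of 30 to 80 nm). Even washed 100 kDa filters retain enough protein to obscure LDL, so graininess is normal. Early fractions from a 35 nm size exclusion column should look clean but contain little LDL.
- Fail heavy aggregation or protein background that hides that preparation's target particles.

Give each failure an action, such as blotting longer for thick ice or diluting for crowding, and include an "ask someone" outcome. Tell students that LDL can look disc-shaped or striped, and that large particles gather in thicker ice near hole edges, so they don't reject good samples.

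Before they work alone, have them score ten archived grids blind and match you on nine. Have them save images and keep failed grids until you've reviewed their first few sessions.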